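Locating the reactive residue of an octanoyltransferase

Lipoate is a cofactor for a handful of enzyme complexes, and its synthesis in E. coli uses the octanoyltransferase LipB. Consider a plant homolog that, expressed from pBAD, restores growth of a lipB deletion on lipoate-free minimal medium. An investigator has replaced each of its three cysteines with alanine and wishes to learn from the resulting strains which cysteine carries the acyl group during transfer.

Growth shows only that product supply has met demand. For a trace cofactor, an abundant but crippled enzyme may be sufficient, so routine induction can make a catalytic residue appear dispensable. The informative condition is the lowest expression at which the wild type works.

Mutants, wild type and empty vector are therefore streaked on three glycerol minimal plates: unsupplemented, with 0.02% arabinose, and with lipoate to verify viability. The unsupplemented plate decides, provided the wild type grows well and the vector does not. If inducer is essential, the smallest effective dose is used. If every mutant grows uninduced, a lower-copy vector is tried and the controls are repeated.

A mutant that grows only when induced is a strong candidate for loss of the nucleophile. One that fails under both conditions also remains a candidate. Evidence for such rescue is narrow and comes from biotin synthesis, so the paired plates must establish whether it occurs here. Because instability mimics either pattern, confirmation requires purified, folded protein compared with the wild type over several dilutions.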